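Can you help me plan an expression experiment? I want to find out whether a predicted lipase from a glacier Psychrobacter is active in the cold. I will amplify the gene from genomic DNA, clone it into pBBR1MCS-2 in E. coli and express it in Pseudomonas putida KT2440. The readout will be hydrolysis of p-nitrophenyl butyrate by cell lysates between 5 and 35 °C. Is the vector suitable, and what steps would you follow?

Yes, the vector suits this job. Doubt about pBBR1MCS-2 arises when Psychrobacter itself must carry it. There, scattered and unsystematic evidence of failure, with outcomes differing by lab, makes it worth checking each recipient. Your Psychrobacter supplies only the gene. The plasmid will live in E. coli and P. putida, and it replicates in both.

1. Inspect the predicted protein for a signal peptide, since an exported enzyme may turn up in the medium as well as the lysate.

2. Amplify the coding region with a high-fidelity polymerase and provide a ribosome-binding site. Insert it in the direction of the lac promoter, with an upstream stop codon in the lacZα frame to avoid an unwanted fusion.

3. Transform E. coli and select on 50 µg/ml kanamycin. Verify the construct by digestion and sequencing.

4. Electroporate the construct and the empty vector separately into KT2440. Select at 30 °C on 50 µg/ml kanamycin, include a no-DNA control and confirm a few colonies by PCR.

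5. Grow at least three independent cultures of each with kanamycin. Lower the temperature to around 20 °C for expression, because cold-adapted enzymes are often heat-sensitive.

6. Lyse the cells on ice, clear the lysates and measure total protein. Save the culture supernatant if you expect export.

7. Follow p-nitrophenol release at 405 nm, adjusting the buffer to the same pH at each temperature. Run a substrate-only blank every time, because the ester also hydrolyses spontaneously.

8. Subtract the blanks, normalize initial rates to protein and compare them with the empty-vector lysates, which account for the host's own esterases.

Activity above that background at low temperature will support cold activity on this substrate. If you see none, check for soluble protein before calling the enzyme inactive. Go ahead with ordinary pBBR1MCS-2.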